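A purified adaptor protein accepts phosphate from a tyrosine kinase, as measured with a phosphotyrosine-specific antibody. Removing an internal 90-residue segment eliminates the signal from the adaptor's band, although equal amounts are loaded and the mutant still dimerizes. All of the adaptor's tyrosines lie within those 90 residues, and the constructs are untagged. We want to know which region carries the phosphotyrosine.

Write the background-corrected signal as S = D + R, where D comes from the segment and R from the remainder. Deletion leaves S′ = kR, where k describes how the cut affects the remainder. Thus S′ = 0 generally allows two explanations: R is zero, or the cut disabled intact neighboring sites, making k zero. Separating them normally takes small deletions and isolated fragments.

Here the remainder contains no tyrosine, so R = 0 whatever k is. Therefore S = D, and we assign the phosphotyrosine to the deleted segment directly.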